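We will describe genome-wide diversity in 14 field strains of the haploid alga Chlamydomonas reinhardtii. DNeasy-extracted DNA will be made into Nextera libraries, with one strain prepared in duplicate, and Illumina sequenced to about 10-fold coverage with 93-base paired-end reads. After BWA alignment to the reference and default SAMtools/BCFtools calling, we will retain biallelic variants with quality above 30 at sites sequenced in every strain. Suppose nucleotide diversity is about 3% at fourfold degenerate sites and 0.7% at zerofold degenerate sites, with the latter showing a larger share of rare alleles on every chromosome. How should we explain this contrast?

My first question is whether the quality cutoff could create this pattern, since errors mostly appear as rare alleles and would matter more where true diversity is low. With 14 strains, 0.7% diversity implies roughly 20 or more variants per thousand zerofold sites, against about 100 at fourfold sites. Quality 30 nominally allows one false call per thousand variants. Even if that were tenfold optimistic, errors would make up about 1% of calls, too few to shift the frequency spectrum much. The duplicate library will give a direct check.

Could true variants be lost instead? Ten reads from a haploid usually establish an allele comfortably, and the two site classes are interleaved in the same codons, so they share coverage and filtering. Divergent reads may fail to align, but that would trim both estimates and probably narrow the contrast. I see no way to get a fourfold difference from it.

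I would therefore explain the contrast as purifying selection on amino acid changes. The ratio of about 0.23 means zerofold diversity is roughly 77% below the approximately neutral fourfold level. Strongly harmful mutations are removed, while mildly harmful ones persist at low frequency, giving the excess of rare alleles on every chromosome. Demography affects both classes and would not produce this contrast alone.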